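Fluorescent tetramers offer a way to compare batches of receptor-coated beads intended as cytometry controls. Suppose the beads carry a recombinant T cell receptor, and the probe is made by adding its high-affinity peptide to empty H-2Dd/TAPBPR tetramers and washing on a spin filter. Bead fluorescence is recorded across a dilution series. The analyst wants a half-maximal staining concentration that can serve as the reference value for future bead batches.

Signal requires peptide-filled sites, so incomplete loading shifts the curve towards higher concentrations. TAPBPR widens the groove, and H-2Dd fills slowly even with strong binders. Filtration removes only released chaperone, so washing cannot finish the job. An hour's loading therefore inflates the midpoint, by roughly 2.5-fold on cells, although that rests on one peptide and beads need their own titration.

It follows that loading must finish first. Incubate overnight at 4 °C with tenfold molar peptide over monomer. After washing, confirm by SDS-PAGE, against a peptide-free control, that TAPBPR's 45–50 kDa band has disappeared.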